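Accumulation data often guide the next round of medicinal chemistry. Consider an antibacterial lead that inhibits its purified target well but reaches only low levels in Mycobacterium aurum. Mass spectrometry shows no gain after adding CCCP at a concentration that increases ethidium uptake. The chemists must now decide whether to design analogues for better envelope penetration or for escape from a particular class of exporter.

A CCCP response for one substrate need not carry over to another. Proton-driven efflux therefore remains possible, although how often CCCP misses it is unknown. Before commissioning analogues, knock down transporters across families and measure the lead in live and paraformaldehyde-fixed cells, verifying that fixation stops pumping. For each state, divide accumulation after depletion by accumulation without it. Ratios exceeding one in both states suggest a permeability defect. A live-only increase justifies designing against efflux, provided that restoring active transporter reverses it and a comparably expressed inactive version does not.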